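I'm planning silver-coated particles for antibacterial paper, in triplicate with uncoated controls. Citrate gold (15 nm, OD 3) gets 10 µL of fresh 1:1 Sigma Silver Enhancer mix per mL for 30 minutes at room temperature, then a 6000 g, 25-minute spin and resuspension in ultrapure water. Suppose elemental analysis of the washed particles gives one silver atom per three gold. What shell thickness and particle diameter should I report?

Converting composition to thickness assumes that silver coats separate, roughly spherical cores. Silver enhancer was developed for protein-coated gold labels fixed on blots or sections, where the particles cannot collide. Citrate gold is mobile and kept apart only by charge, so the reagent could aggregate it and the deposited silver could then fuse the clusters.

The dilution makes this unlikely to dominate. At 10 µL per mL, even a mix containing a few hundred millimolar salt would add only a few millimolar, whereas citrate gold generally needs tens of millimolar monovalent salt to aggregate. Growth alone cannot bridge the particles either. OD 3 corresponds to roughly 8 nM particles, about 600 nm apart, while the available silver adds less than a nanometre to each surface. The spin is mild for this size and should give a redispersible pellet, although some particles may remain in the supernatant.

The method also relies on gold catalysing deposition faster than silver nucleates by itself. Separate silver particles would inflate the calculated shell, but the suspension offers abundant catalytic surface and receives fresh, highly diluted reagent. Most silver should therefore deposit on gold. Even if a fifth lay elsewhere, the calculated shell would fall only to about 0.6 nm.

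Silver and gold have almost identical molar volumes, about 10.3 and 10.2 cm³/mol, so one silver atom per three gold increases particle volume by a third. The diameter is then 15 × (4/3)^(1/3), or 16.5 nm, and the shell thickness is half the increase.

The values to report are a shell of about 0.75 nm and a diameter of about 16.5 nm, described as averages calculated from composition for 15 nm cores. This corresponds to roughly three atomic layers. A single, slightly blue-shifted plasmon band without a new long-wavelength shoulder would be a convenient confirmation that the particles remained separate.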